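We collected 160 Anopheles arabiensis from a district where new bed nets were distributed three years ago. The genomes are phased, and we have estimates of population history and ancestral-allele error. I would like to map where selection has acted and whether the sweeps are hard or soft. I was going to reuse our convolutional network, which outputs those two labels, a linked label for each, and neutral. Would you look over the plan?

Those nets arrived only three years ago, so alleles they favor may be well short of fixation. If your network learned only completed sweeps, expect it to call most ongoing hard sweeps linked, even at the selected window. Very few will show up as soft.

Add four classes: partial hard, partial soft, and linked versions of both. That should retrieve most ongoing hard sweeps while barely affecting the existing labels.

Simulate roughly 2,000 examples of each of the nine under your history, applying your masks and ancestral-allele error. Place sweeps in the sixth of 11 subwindows, or randomly among the others for linked examples. Let partial sweeps end between 0.20 and 0.99, and soft sweeps begin at up to 0.20. Combine iHS and SAFE summaries with diversity, spectrum and linkage statistics, normalize across subwindows, group related rows, and retrain.

Not every lab sees the same pattern, so test both networks on fresh simulations, scoring each type and position separately. Check real partial calls for introgression and balancing selection.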